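A hasty reader might declare brain scans clean because connectivity is unrelated to average head motion. But an average taken after corrupted frames are deleted omits the worst movements, and connectivity can still depend on how many frames were lost.

Soil scientists likewise rinse salt from a mineral fraction and lose carbon with it, probably as particles disperse and organic matter dissolves. In both cases, tidying removes some of what the final number should represent.

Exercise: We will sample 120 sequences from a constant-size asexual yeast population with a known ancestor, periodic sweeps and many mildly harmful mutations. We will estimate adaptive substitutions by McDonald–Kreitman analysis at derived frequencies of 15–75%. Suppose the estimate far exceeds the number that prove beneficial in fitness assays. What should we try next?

Solution: Examine what was excluded, since a selective discard skews whatever is calculated afterwards. Variants above 75% correspond to the deleted frames and the rinse water. Sweeps lift harmful mutations into that class and on to fixation. Omitting them understates non-adaptive change, so hitchhikers are probably inflating our estimate.

Soil can go wholly unwashed, but here the lower cutoff should stay, since most rare harmful variants never fix. Compute non-synonymous count/(synonymous count + 1) below 15% and at 15–75%, and bootstrap whole sequences. If the first ratio is clearly higher, recalculate with all unfixed variants at or above 15%. The estimate should fall.

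That choice suits hitchhiking. Dominant competition between beneficial clones calls for 15–75%, while dominant background selection can make both windows underestimate. Present both estimates, their counts and the diagnosed regime.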